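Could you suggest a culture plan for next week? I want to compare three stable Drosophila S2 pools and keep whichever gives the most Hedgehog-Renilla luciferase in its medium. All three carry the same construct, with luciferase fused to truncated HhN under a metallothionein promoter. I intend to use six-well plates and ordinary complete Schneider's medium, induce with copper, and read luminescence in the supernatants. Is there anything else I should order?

Your usual supplies will do. The medium needs attention when S2 cells overexpress a full-length Hedgehog fusion. That precursor uses cholesterol as a reactant to cleave itself, and the supply in ordinary medium limits the reaction, so adding cholesterol concentrate raises both cleavage and secretion. All three of your pools make truncated HhN, which skips this reaction. The concentrate does not increase secretion of HhN fusions, and you have no full-length construct whose medium you need to match.

Seed replicate wells of each pool at the same viable cell density and volume, and include untransfected cells for background. Induce them together in fresh complete Schneider's medium with 100 µM copper sulfate. After 36 hours, collect the medium and spin out the cells gently. Take care to leave the pellet behind, because HhN accumulates inside these cells and any carryover would add to your signal.

Read equal volumes of cleared medium and subtract the background. Keep the healthy pool with the highest average activity, and expand it in ordinary medium.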